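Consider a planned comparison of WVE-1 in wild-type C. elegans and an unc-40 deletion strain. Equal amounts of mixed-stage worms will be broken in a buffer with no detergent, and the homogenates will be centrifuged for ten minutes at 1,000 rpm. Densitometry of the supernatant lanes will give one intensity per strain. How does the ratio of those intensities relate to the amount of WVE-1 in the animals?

Let T be the WVE-1 in a given amount of homogenate. The spin divides it into a pellet, P = pT, and a supernatant, S = (1 − p)T. Dividing the mutant's supernatant by the control's gives:

S_mutant/S_control = (T_mutant/T_control) × (1 − p_mutant)/(1 − p_control).

Reading the supernatant ratio as abundance assumes that the last factor equals one, which requires equal or negligible pelleted shares. These strains fail that condition, since unc-40 nulls can pellet over half their WVE-1, more than twice the wild-type share. With illustrative shares of 0.55 and 0.25, identical totals would give a ratio of 0.45/0.75 = 0.6.

Supernatants alone cannot separate T from p, and exact shares may vary between preparations, so both must be measured in the same material. To obtain T, reserve homogenate before centrifuging. To obtain p, resuspend the pellet to the supernatant's volume, blot equal volumes, and calculate P/(P + S). Matching the volumes makes the two signals additive, and their sum should equal the equivalent input. Then take the abundance ratio directly from the uncleared samples, and report p separately for each strain.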